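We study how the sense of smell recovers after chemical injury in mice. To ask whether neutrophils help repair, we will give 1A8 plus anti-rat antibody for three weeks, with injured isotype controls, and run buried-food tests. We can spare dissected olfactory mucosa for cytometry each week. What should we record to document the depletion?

Record absolute counts of Siglec-F+ and Siglec-F− neutrophils separately every week, identifying both by intracellular Ly6G because treatment blocks surface staining. Express each subset's loss as 100 × (1 − treated mean / same-week control mean), with a confidence interval.

Extended dosing can suppress nasal Siglec-F+ cells more steadily than Siglec-F− cells, so a combined number leaves you unsure which were missing during repair. Normal recovery would not exclude help from a surviving subset. The pattern rests on little evidence and differs among laboratories, so check its direction and size in injured olfactory tissue.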